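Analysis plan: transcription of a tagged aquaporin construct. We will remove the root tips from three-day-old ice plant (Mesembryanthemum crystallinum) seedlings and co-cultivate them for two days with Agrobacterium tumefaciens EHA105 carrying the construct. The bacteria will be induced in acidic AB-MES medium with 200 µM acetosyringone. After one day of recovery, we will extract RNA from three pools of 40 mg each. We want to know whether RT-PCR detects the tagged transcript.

The strain is EHA105, which in seedlings this young gives transient expression mainly in cotyledons, with none visible by GUS staining in roots. Removing the root tip raises the share of seedlings transformed, but it does not predict the expressing organ. Root RNA would risk a false negative, and whole seedlings would probably dilute the transcript.

We will therefore cut off the cotyledons, blot them and freeze them immediately, leaving out hypocotyls and roots. We will weigh spare cotyledon pairs and use n = 40 mg / mass per pair for each pool, after checking column capacity. Roughly three quarters of the seedlings should contribute expressing cotyledons, although the fraction of expressing cells may be much lower.

Because evidence for this pattern is limited, we will also stain whole seedlings from a parallel batch given intron-containing GUS, which bacteria cannot splice, under our promoter. Each PCR run will include a plant reference transcript, no-RT controls and a plasmid control. If only the reference amplifies from cDNA, we will examine the stained batch before faulting the construct.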